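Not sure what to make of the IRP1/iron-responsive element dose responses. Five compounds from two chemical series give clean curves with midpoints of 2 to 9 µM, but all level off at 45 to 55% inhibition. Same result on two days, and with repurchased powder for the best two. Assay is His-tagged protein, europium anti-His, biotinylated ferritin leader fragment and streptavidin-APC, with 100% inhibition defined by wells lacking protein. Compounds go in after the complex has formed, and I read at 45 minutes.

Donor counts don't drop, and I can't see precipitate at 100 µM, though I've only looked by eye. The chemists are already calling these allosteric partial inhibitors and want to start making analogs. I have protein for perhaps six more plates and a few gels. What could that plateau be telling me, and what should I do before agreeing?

I'd hold off on analogs. My first suspicion is that the assay hasn't reached equilibrium. IRP1 binds the ferritin element very tightly and can release it slowly, so an ordinary competitor would plateau at whatever fraction dissociates in 45 minutes. Two series sharing one ceiling also points toward the assay.

On one plate, compare your current order with preincubating protein and compound for 30 minutes before adding RNA. Include a 100-fold excess of unlabeled element in both arms, and read at 15, 45, 120 and 240 minutes. If inhibition deepens with time or preincubation, it's kinetics, and you should change the protocol.

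Next, your floor may be wrong. If unlabeled element added first also stops halfway, the remainder is probably nonspecific signal. Add tRNA, try a minimal hairpin and normalize to the competed wells. If that floor stays high, see whether a Cy5 hairpin without streptavidin competes fully. Biotin-streptavidin detection can give signal that resists competition with basic peptides and RNA, though that may not carry over to a folded protein like IRP1.

If the RNA competes fully and the compounds still don't, check solubility, which your eyes can't judge. Spin the top concentrations, measure the supernatants by UV or LC-MS, and retest with 0.01% Triton for aggregation.

Then spend a gel on the best compound from each series, added before RNA. Allostery becomes credible if the plateau survives all this and the IC50 shift levels off as you raise the RNA concentration.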